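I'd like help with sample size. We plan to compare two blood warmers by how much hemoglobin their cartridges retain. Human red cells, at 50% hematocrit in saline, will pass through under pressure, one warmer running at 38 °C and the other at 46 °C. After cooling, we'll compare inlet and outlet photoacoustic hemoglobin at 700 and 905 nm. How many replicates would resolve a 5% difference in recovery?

Before counting replicates, notice that your two treatments may leave the measured substance in different physical forms. In an opaque suspension, moving an absorber out of its particles can alter the response per gram, perhaps by changing how light scatters near the surface. When that happens more in one group, repetition just makes the bias look convincing.

Heat and pressure may rupture more cells in one cartridge. Its output would read low, and you would report retention even if every gram came through.

At this hematocrit, near-infrared photoacoustic hemoglobin is effectively a measure of intact cells. It falls by about the percentage lysed even though the hemoglobin is all present. A few percent of extra lysis could therefore supply the entire difference you hope to resolve.

Measure recovery with an independent total hemoglobin assay and the collected volumes. Split each donor's blood between the warmers, and base your sample size on the variation in those paired differences during a pilot.

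Keep the photoacoustics for estimating damage in samples whose total hemoglobin concentration is unchanged. Take one minus the outlet-to-inlet ratio, and correct it using that donor's blood mixed with clarified lysate over 0–30%. Establish the detection limit from replicates, expecting 20% lysis to show clearly and 6% often to disappear into baseline scatter.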